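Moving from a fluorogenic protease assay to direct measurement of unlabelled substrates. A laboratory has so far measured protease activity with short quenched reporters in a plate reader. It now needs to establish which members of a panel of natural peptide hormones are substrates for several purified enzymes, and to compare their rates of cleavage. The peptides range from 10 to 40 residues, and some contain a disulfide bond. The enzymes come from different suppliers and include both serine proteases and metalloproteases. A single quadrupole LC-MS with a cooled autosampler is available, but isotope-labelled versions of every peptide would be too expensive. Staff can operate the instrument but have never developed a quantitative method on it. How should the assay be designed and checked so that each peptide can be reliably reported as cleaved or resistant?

Measure loss of each uncleaved peptide against one shared internal standard, and require matching fragments before calling it cleaved. Labelled versions are unnecessary because each peptide is compared with its own time zero.

- Start with 5 µM peptide and 10 nM enzyme at 37 °C in low-binding tubes. Use each enzyme's preferred buffer, avoiding reductants and, for metalloproteases, chelators.
- Sample triplicate reactions at 0, 10, 30, 60, 120 and 240 minutes. Quench to 1% formic acid with the standard included, and confirm stability in the autosampler.
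- Use a C18 gradient, with selected ion monitoring for quantification and full scans for products. Check linearity, carryover, recovery from quenched enzyme and precision within 15%.
- Before choosing ions, scan each reaction's first and last samples for oxidised full-length peptide (plus 16 or 32 Da), especially with methionine. It is still uncleaved, so if present, monitor it throughout and add its area to the parent's, checking that their responses are similar. No-enzyme controls cannot reliably correct for it, because oxidation may depend on the enzyme preparation.
- Include no-enzyme, inhibited-enzyme and known-substrate controls. AEBSF suits many serine proteases, and 1,10-phenanthroline most metalloproteases.
- Reduce a quenched portion of disulfide peptides with TCEP, since a cut inside the loop adds only 18 Da, easily confused with oxidation at high charge.

Report cleavage when inhibitor-sensitive fragments grow with time. Report resistance under the stated conditions when at least 85% remains, counting oxidised forms, without fragments, even with tenfold more enzyme, and the positive control works. Loss without fragments is unresolved, and usually means adsorption or an unmonitored modification.

Compare first-order rate constants divided by enzyme concentration, which approximates kcat/Km well below Km. Titrate active sites where possible, because suppliers' units are not comparable.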